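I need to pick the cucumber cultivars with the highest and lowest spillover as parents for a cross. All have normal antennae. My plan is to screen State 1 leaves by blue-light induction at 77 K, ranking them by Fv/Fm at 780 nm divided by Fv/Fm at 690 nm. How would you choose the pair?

Your ratio reflects direct PSII emission as well as spillover. In such leaves it is lowest near 750 nm and higher at 780 nm.

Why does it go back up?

That is unsettled. PSII's emission tail may outlast PSI's band, or PSI's own Fv/Fm may depend on wavelength.

Either way, scan your cultivars over 730–780 nm and try the minimum. Report (ratio − γ)/(1 − γ) for direct PSII shares γ of 0–0.20, the working range at 760 nm. A uniform γ cannot reshuffle cultivars, so choose parents that stay apart when their shares differ.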